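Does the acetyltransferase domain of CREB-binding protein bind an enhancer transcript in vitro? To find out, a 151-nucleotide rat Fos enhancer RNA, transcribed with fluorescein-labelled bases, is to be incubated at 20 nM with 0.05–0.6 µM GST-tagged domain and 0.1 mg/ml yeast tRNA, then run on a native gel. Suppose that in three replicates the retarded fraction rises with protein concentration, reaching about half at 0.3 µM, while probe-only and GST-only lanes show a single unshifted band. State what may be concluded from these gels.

Let's start with what the gel sees, which is fluorescein moving more slowly when protein is added. If nothing bound the probe, we would see one unshifted band throughout. The probe-only lane argues against an alternative RNA conformer, and the GST lane argues against binding by the tag, so the shift depends on the acetyltransferase domain.

Could the domain be gripping the dye? We would need a fluorescein site with roughly micromolar or better affinity, holding through electrophoresis. Several dyes per transcript could help weak contacts, but we have no particular reason to expect such a pocket, whereas 151 nucleotides offer an extensive surface for a protein's basic patches. Dye binding is therefore an unlikely explanation. Competition with unlabelled transcript would confirm that easily.

Could we be seeing indiscriminate attraction to RNA? The tRNA is roughly 4 µM, about a hundredfold excess over probe by mass and more than the highest protein concentration. A shift that survives this is unlikely to be mere weak stickiness. However, tRNA is short and compact, so the domain might bind other long transcripts just as well.

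We can conclude that the CBP acetyltransferase domain binds this Fos enhancer RNA in vitro, reproducibly and in a concentration-dependent way. Because the 20 nM probe is well below the midpoint, about 0.3 µM serves as a rough apparent dissociation constant under these conditions, including the competitor. The gels do not establish sequence specificity, binding in cells or any effect on acetyltransferase activity.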